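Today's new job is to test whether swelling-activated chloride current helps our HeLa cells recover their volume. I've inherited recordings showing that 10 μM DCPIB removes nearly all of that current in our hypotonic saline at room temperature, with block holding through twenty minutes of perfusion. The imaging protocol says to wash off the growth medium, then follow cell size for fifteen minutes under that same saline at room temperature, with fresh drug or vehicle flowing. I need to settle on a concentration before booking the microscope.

I should use 10 μM and run the protocol as written. The recordings cover the solution, temperature and exposure time that the imaged cells will experience.

I'd hesitate if the drug were going into growth medium, say for an overnight migration assay. A saline dose can fall well short there, since even serum-free medium can rapidly cut a blocker's effect, and I'd want to patch with incubated samples before choosing. But my medium is washed away before any DCPIB arrives. Extra calibration would repeat what I already have, and extra drug would invite off-target effects.

So I'll record an isotonic baseline, switch to hypotonic saline, and alternate drug and vehicle coverslips with matched DMSO. For each cell, percentage recovery will be 100 × (peak volume − final volume) / (peak volume − baseline volume). I'll average within each independent culture and compare treatments across cultures. Reduced recovery would be consistent with a role for the current. Unchanged recovery, with a narrow confidence interval, would be real evidence against its being required.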